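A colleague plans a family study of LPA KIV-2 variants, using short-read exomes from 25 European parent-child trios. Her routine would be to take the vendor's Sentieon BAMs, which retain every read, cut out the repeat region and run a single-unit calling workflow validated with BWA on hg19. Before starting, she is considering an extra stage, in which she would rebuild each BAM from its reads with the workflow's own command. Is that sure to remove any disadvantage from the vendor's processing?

Yes. Because every read is still available, remapping replaces the vendor's placements with those the workflow was validated on.

Her routine version would lose accuracy. Extraction takes only reads already placed in KIV-2, and aligning them to one unit cannot bring back the rest. For exomes with this pairing of pipelines, remapping can recover roughly 20 points of F1, which combines precision and recall. Whether the software, reference, options or filters are responsible is unsettled, so she should reproduce the whole validated pipeline.

She should align all reads to the whole of hg19, then count LPA reads with the B-subtype signature motif. The cutoff is the mean plus 2 standard deviations in known noncarriers. Extraction should stay inside the strict repeat boundaries, without flanking kringles, keeping the entire repeat above the cutoff and dropping the B unit's first exon below it. Single-unit realignment and calling come last.

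Remapping won't make every call correct, and it doesn't replace those extraction choices. She should adopt it for all 75 family members.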